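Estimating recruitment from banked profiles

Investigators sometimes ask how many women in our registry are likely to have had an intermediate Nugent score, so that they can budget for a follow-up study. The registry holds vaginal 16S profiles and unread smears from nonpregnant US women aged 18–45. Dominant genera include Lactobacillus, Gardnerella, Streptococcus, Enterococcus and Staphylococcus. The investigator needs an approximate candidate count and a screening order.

The usual shortcut adds morphotype points from the taxon table and counts every coccus-dominated sample as intermediate. This can inflate the candidate pool, because Enterococcus- and Staphylococcus-dominated communities most often score 0–3.

1. Match taxon names to VALENCIA and assign each profile to its most similar reference centroid. Fixed references keep assignments stable as the registry grows.
2. Keep the five IV-C subtypes apart, because pooling hides their different score patterns.
3. List IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) as probably low, and give them lower screening priority. Retain them, since some individuals will score higher.
4. Confirm whether intermediate means 4–6 or 4–7, because that changes eligibility.
5. Have randomly chosen slides from each subtype read blind, using one visit per woman. Evidence for rare subtypes is too thin to supply precise probabilities, and repeat visits are not independent.
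6. Multiply each subtype's number of women by its observed intermediate fraction, then sum. This ties the budget to actual smears. Report a range, since small groups give uncertain fractions.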